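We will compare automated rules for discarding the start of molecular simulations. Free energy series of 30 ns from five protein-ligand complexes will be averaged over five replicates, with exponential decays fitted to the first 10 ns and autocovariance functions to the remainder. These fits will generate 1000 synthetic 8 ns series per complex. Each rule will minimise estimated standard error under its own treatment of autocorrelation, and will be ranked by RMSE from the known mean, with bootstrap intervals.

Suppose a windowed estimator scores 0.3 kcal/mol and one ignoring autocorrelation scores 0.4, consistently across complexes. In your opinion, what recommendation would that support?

The score measures what a truncation rule is meant to achieve. Discarding too little leaves bias, discarding too much raises variance, and RMSE from a known mean charges for both. Although each rule chooses its cut using its own error estimate, it is judged externally, so none can win merely by understating uncertainty. With 1000 series per complex, sampling error in each RMSE should be roughly a few percent, well below the gap between 0.3 and 0.4 kcal/mol.

One concern is that averaging five replicates makes the test data cleaner than single runs. It lowers the noise standard deviation by about 2.2-fold while preserving the shared transient and the shape of the autocorrelation. To reverse the ranking, the extra noise in single runs would have to make the windowed rule's cuts erratic enough to outweigh its reduction in bias. However, a rule ignoring autocorrelation tends to stop discarding once the transient is small compared with the sample-to-sample scatter, so extra noise also makes it cut earlier and retain more bias. A changed or narrower margin is plausible, but there is no strong reason to expect reversal, and the concern does not apply when the rule is used on replicate averages.

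The synthetic series also assume exponential relaxation with stationary noise, so they omit rare conformational switches. That limits claims about unconverged simulations, but it does not undermine this comparison, since no truncation rule can recover states that were never sampled.

The result supports recommending the windowed estimator, with the tested window setting, as the default over the rule ignoring autocorrelation for comparable protein-ligand free energy series. It gives 25% lower RMSE, or about 44% lower mean squared error, consistently across complexes. That margin should be quoted for 8 ns series with five-replicate noise levels, and rerunning the generator with fivefold variance would cheaply establish the figure for single runs.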